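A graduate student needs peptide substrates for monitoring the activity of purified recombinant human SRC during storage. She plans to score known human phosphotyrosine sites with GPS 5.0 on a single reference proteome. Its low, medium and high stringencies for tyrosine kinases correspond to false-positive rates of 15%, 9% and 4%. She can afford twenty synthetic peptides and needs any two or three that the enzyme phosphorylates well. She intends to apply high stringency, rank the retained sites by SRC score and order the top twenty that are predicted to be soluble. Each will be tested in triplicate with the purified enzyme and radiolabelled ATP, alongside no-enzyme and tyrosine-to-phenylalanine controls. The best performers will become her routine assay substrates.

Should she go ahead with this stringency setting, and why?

The cost of a strict threshold is that it discards real substrates along with false ones. That would matter if the student wanted a catalogue of SRC targets, but she needs only two or three useful peptides. Known human phosphotyrosine sites number in the tens of thousands, so high stringency should leave far more than twenty candidates. Since she then ranks by score, relaxing the threshold would only add sites below those she was already going to order.

The 4% figure does not mean that 96% of her peptides will work. It describes how often non-substrates pass, and a high score does not guarantee rapid phosphorylation. Some sites also depend on docking contacts that a short peptide lacks. Her design allows for this, because she tests each directly and needs only a 10 to 15% success rate. Whether SRC phosphorylates those sites in cells is irrelevant to monitoring a stored enzyme, as are variants missing from a single reference proteome.

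Now consider what the radioactive counts represent. SRC can put labelled phosphate on itself or on a second tyrosine in the peptide, and unused ATP can carry over into the measurement. The tyrosine-to-phenylalanine controls reveal signal arising away from the intended site, while the no-enzyme controls reveal ATP background. False positives are therefore well covered.

A good substrate could still be missed when product is separated from ATP. SRC favours acidic sequences, and selecting for solubility may enrich them further. If she uses the common phosphocellulose paper method, which holds peptides by their positive charge, a well-phosphorylated acidic peptide may wash away with the ATP. Neither control would reveal that loss. If that is her method, she should order the peptides with a few terminal lysines or arginines so that they bind.

She should go ahead with high stringency. It suits a small budget and a need for only a few successes, and it is very likely that her twenty candidates will include two or three good routine substrates.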